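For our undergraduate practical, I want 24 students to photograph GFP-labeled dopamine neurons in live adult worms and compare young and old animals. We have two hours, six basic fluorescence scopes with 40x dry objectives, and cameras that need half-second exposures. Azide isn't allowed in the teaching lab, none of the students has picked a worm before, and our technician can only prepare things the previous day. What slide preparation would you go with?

I'd use levamisole on 2 to 3% agarose pads, with students pipetting the worms. It needs no picking and keeps adults still enough for half-second exposures.

The day before, have the technician make about 60 pads in M9, leave them sandwiched between slides, and refrigerate them in a sealed, humid box. They should also aliquot 10 mM levamisole in M9 and prepare plates for six groups of four, with about 100 worms per age per group. L4s will be young adults by class. Start the old cohort about ten days ahead, transferring them away from progeny while they lay.

Students rinse the worms into a tube with M9, let them settle, remove all but about 50 µL, and add an equal volume of levamisole, wearing gloves. After ten minutes, they pipette 8 µL from the bottom onto a room-temperature pad and lower a coverslip without pressing. Cut tips and 0.01% Triton in the buffer reduce losses. Have them find heads at low power in brightfield, then photograph within 30 minutes, using identical settings for both ages.

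Rehearse once with day-old pads. If noses still twitch, wait five more minutes or double the levamisole. If that drug is also prohibited, cold 30% Pluronic F127 sets as it warms, but adults crawl through it unless flattened to about half their diameter. Skip the pad, mix in 30 µm polystyrene spacer beads and press the coverslip down to them. The nose will still wiggle, so photograph cell bodies. Movement in the gel varies between labs, so check for blur at both ages beforehand.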